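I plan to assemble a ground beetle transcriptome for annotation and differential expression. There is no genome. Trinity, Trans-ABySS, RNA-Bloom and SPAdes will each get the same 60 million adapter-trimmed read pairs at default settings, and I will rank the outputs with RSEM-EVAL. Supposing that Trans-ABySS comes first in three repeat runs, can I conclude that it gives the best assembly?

Many people would ask about adapter contamination, but you are trimming before any assembler sees the reads.

My concern is that all three repeats use one yardstick. Whatever uncertainty comes from a choice held constant is missing from the scatter, so the result looks safer than it is. In vesicle fusion assays, replicates can agree on a strong signal that weakens when the two vesicle populations swap fluorescent labels, possibly in part because dye moves without fusion. Only the swap reveals the dependence.

Your labelling arrangement is RSEM-EVAL. It happens to track completeness, and its size penalty doesn't reliably exclude heavy duplication or misassembly. You could select a bloated assembly and spread each gene's reads over redundant contigs. Three wins would show only that this score consistently prefers it.

TransRate, which favours lean, correct contigs but tolerates fragments, can give almost the opposite ranking, so picking the score comes close to picking the assembler. The two sometimes agree, and experience varies between labs, so run both on your candidates with identical reads and a common 200-base minimum. Then measure full-length recovery from complete BUSCOs and proteins nearly spanned by single contigs, and redundancy from duplicated BUSCOs and uncovered bases. If the scores conflict, a reasonable rule is to drop clearly fragmented or incomplete candidates and keep the least redundant of those with similar completeness. Report both scores and that trade-off.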